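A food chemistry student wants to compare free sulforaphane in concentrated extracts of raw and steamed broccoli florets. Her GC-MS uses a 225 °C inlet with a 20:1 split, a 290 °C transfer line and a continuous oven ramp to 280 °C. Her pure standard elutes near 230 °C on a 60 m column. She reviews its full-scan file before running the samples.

1. Which setting should she change?

She should hold the oven at 150 °C until sulforaphane elutes, because minutes in a hotter column can decompose it.

2. How would that loss show itself?

The product, 3-butenyl isothiocyanate (m/z 113), forms a broad hump immediately before sulforaphane. Inspecting only its sharp early peak misses this. The loss is not well quantified, so she should examine her standard under both programs.

3. Would cooling the inlet and transfer line work instead?

No. Passage through them is brief, costing under 1% and nothing detectable, respectively.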